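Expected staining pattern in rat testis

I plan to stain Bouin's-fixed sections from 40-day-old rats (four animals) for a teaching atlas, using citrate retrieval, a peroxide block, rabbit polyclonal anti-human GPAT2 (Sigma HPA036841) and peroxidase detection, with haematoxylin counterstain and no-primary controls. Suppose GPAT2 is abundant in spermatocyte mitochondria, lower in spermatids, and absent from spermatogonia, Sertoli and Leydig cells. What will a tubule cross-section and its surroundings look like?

Let's draw a tubule from the outside inward. At 40 days we have spermatogonia and Sertoli cell nuclei near the basement membrane, plenty of spermatocytes above them, and round spermatids toward the lumen, with elongating ones in some tubules. The first wave of spermatogenesis is still finishing, so we expect few or no mature sperm.

Could the polyclonal also see GPAT1 and blur our pattern? It would need to bind that protein strongly enough to rival an abundant target. The isoforms share only modest sequence identity, and this type of antibody is affinity-purified against a selected protein fragment, so substantial cross-reaction is unlikely. Our no-primary control cannot test that, but nothing here suggests it would dominate.

We might also worry that Bouin's fixation or the human immunogen will weaken binding in rat tissue. Bouin's with citrate retrieval is routine for testis, and a polyclonal offers several epitopes, so this is most likely a matter of titration. Uniformly weaker binding would dim the spermatids first while preserving the order of intensities.

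Assuming a DAB chromogen, we should see a ring of strong, granular brown cytoplasm around blue spermatocyte nuclei, clearest in the large pachytene cells. Inside it, spermatids will be paler brown. Outside it, spermatogonia and Sertoli cells will show only counterstain, as will the Leydig cells between tubules. The ring's thickness and intensity will vary with each tubule's stage, and the no-primary sections should be essentially free of brown.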